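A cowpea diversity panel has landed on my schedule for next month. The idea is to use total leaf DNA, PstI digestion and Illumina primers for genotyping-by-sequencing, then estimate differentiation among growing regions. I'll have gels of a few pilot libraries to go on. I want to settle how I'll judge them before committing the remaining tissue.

Normally I'd blame any short band on dimer and reduce the adapters, but that leaves any template in the extract untouched. In one common bean PstI protocol, mitochondrial DNA gives a dominant product near 90 bp. Whether cowpea does likewise is unsettled, so such a band needs checking first.

I'll make libraries from total DNA, nuclear-enriched DNA and water. I'll amplify them with our original program, alongside an equal amount of undigested, unligated total DNA, and run a gel before sizing.

If water lacks the band and enrichment weakens it while sparing the smear, I'll suspect organelle DNA. A matching unligated band would then indicate direct priming. Other patterns send me to dimers, contamination or failed enrichment.

For enrichment, I'll suspend ground leaf in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol, then extract the pellet after 10 minutes at 200 g.

If the check implicates organelles, the whole panel gets that enrichment, 72°C annealing and extension with long primers, and 200 to 500 bp selection.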